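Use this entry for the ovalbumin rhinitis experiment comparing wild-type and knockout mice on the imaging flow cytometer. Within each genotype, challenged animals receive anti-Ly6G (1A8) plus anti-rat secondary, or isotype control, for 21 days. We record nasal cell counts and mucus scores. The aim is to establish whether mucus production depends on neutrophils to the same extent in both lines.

Verify depletion separately for Siglec-F+ and Siglec-F− neutrophils. Long courses can suppress the positive subset while affecting the negative subset irregularly, so genotypes with equal totals may retain different cells.

1. Collect noses from all four groups on days 7, 14 and 21, because depletion can drift. Add naive mice for a baseline, and handle exposed lungs separately. Blood, marrow and spleen hold too few Siglec-F+ neutrophils to substitute.
2. Give fluorescent anti-CD45 intravenously just before euthanasia to mark cells inside vessels. This is especially important for lung.
3. Stain surface antigens, including Siglec-F, then fix and permeabilise for Ly6G staining. The injected antibody blocks surface detection.
4. Select focused, live, single leukocytes that lack the intravenous label and carry CD11b and intracellular Ly6G. Exclude eosinophils as Siglec-F+ Ly6G− cells. Dumping Siglec-F or CD11c would discard neutrophils you need.
5. Set the Siglec-F boundary with a fluorescence-minus-one sample. To support the assignment, confirm in controls that positive cells have more CXCR2, CD11c and CD49d, and less CD62L.
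6. List absolute counts and percentages by subset, tissue, genotype and day, alongside totals. This breakdown matters most, because it reveals what each group lost.
7. Calculate each depletion as 100 × (1 − T/C), with a confidence interval. T and C are the treated and isotype mean counts for that subset, tissue, genotype and day. Apply your acceptance threshold to each, so that one success cannot cover another's failure.
8. Read mucus scores against those losses and their duration. An unaltered score leaves any surviving subset under suspicion. An altered score points to the depleted subset, although the antibody's action on both prevents assigning sole responsibility.

Uneven depletion is unexplained, thinly documented and not seen by every lab. Measure its direction and size in both lines. Both subsets may fall in short experiments, and separating them adds little when control noses contain few Siglec-F+ neutrophils.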